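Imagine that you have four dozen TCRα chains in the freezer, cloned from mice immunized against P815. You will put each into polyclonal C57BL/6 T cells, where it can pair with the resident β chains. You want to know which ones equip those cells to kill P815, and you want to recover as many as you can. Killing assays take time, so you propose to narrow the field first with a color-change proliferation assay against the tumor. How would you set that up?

Start by deciding to use two stimulators. If you use only P815, you will throw away about half of your killers. Those same chains pass when the stimulators are splenocytes with the tumor's haplotype, H-2d.

Why? Perhaps the tumor supplies too little costimulation or too few peptides. Perhaps the T cells do divide, and the signal lost from dying tumor cells hides their growth. Nobody has tested these ideas, and you can act without choosing between them.

First, treat H-2d splenocytes with mitomycin C at 25 µg/mL for 45 minutes at 37°C. Wash them, and put 300,000 into round-bottom wells with 100,000 transduced T cells.

Second, on the same day, treat P815 at 50 µg/mL for 60 minutes at 37°C. Wash, and put 50,000 into flat-bottom wells with 100,000 T cells. Don't skip this plate, because splenocytes can miss a killer too. Include T cells alone, and run untransduced and vector-only cells against both stimulators.

Third, culture in 200 µL for 72 hours and read proliferation. To pass, a chain must significantly exceed its own unstimulated or syngeneic background, and also the allogeneic responses of the two control populations. Remember that polyclonal cells respond to foreign MHC without any help from your chain. Now here is the rule to underline: a pass in either assay moves the chain forward. If you demand both, you lose the very chains you added the splenocytes to find.

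Fourth, mix 600,000 T cells with 300,000 untreated, fluorescent P815 in 2 mL. After 24 hours, count dead targets using 75 µM propidium iodide. Do the same with a syngeneic tumor such as EL4.

A chain that fails both proliferation assays might still kill, so record it as untested for killing. Your winners are the chains that kill P815 above untransduced and vector-only cells while leaving EL4 alone.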